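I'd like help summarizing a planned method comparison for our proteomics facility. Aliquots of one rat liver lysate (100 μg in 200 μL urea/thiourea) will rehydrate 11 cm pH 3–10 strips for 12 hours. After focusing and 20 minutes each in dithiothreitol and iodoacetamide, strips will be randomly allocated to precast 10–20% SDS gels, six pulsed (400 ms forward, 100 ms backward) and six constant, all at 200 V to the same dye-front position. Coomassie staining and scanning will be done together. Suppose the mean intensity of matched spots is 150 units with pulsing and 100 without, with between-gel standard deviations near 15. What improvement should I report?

A liver protein experiences the same rehydration, focusing, reduction and alkylation whichever gel awaits it. Its strip may load or focus unusually well, but allocation occurs afterwards and at random, so that variation contributes to the observed scatter without favouring pulsing. The standard error of the difference is about 9 units, making a 50-unit gap far too large to attribute plausibly to uneven strips.

Once in the gel, the protein stays unfolded, alkylated and SDS-coated. Under pulsing it advances for 400 ms and retreats for 100 ms, taking roughly 1.7 times longer to arrive. Extra diffusion would tend to lower its peak intensity, so it cannot readily explain the gain. Provided gels are fixed promptly after their runs, both groups reach the shared stain in comparable condition.

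The appropriate report is that pulsing increased mean matched-spot Coomassie intensity by 50%, or 1.5-fold (150 versus 100 units, SD about 15, six gels each; approximate 95% confidence interval 1.3- to 1.8-fold), with a longer run. The report should state whether intensity means peak density or integrated volume, since a stronger spot signal does not by itself establish 50% more protein recovered or identified.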